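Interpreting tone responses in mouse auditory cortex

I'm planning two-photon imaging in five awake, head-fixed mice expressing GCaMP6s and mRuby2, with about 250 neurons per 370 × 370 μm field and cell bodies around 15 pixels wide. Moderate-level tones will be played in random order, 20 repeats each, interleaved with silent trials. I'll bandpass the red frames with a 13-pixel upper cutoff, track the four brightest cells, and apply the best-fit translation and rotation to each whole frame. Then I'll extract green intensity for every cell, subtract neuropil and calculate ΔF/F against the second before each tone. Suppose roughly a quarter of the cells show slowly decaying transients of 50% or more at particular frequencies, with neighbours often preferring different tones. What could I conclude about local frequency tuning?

You could conclude that frequency tuning is locally heterogeneous: about a quarter of the imaged neurons respond to particular tones at this sound level, and neighbouring cells often prefer different frequencies.

The traces depend on good motion correction, so it is reasonable to ask whether a different filter cutoff or number of tracked cells would change the picture. For that to happen, the leftover error would have to be large, repeat with particular tones and resemble calcium signals. That is very unlikely here. A 13-pixel cutoff retains features close to the size of a cell body, and four bright cells give enough landmarks to fit a translation and rotation. Because you track mRuby2, those landmarks do not brighten with activity. Other sensible settings would probably shift the alignment by roughly a pixel or less, changing the mean intensity of a 15-pixel cell by something like a few percent, far below your responses of 50% or more.

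The form of the responses also supports your reading. Registration errors follow the movement and can go in either direction, whereas a rise followed by a slow decay is what GCaMP6s produces after spiking. Movement unrelated to the tones averages down over 20 randomised repeats and appears in silent trials too. If one tone did make the mouse twitch, it would disturb cells across the field on the same trials, rather than give adjacent cells their own preferred frequencies.

You can therefore estimate each responsive cell's best frequency and describe how differences in best frequency vary with distance, summarising across the five mice. This local mixing is compatible with a broader tonotopic gradient, since a 370 μm field covers only part of the map.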